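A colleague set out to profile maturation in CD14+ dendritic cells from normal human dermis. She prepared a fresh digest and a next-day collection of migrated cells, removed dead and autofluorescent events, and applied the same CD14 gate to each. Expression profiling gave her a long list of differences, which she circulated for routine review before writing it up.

Repeat the sort, requiring CD1c as well as CD14 in both preparations. Although her gates were identical, their contents probably were not. CD1c− macrophages appear in digests but largely fail to migrate, leaving the CD1c+ dendritic subset to dominate the second sample. Her list therefore confounds maturation with cell identity, pushing macrophage genes down and dendritic genes up. This pattern has not held in every laboratory, so she should also stain the emigrants and a digest of the residual dermis to verify which subset stayed behind.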